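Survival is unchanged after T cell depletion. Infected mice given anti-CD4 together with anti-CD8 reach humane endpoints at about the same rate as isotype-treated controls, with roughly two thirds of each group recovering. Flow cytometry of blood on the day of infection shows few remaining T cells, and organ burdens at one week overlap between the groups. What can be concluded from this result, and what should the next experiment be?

The result shows that depleting both subsets had no detectable net effect on survival or on burden at one week. It does not show that T cells are dispensable, because losing either subset alone could still matter, and you need evidence that they stayed absent from the infected organs. With about ten mice per group, a sizeable survival difference could also be missed, so report the confidence interval.

There are four explanations worth considering.

1. Other defenses are sufficient. Innate immunity often determines early survival, and is the likeliest explanation if endpoints cluster in the first week, before T cells contribute much.
2. Depletion was incomplete. Tissue T cells are harder to remove than circulating ones, and survivors expand during infection. Staining with the depleting clones can also hide coated cells.
3. T cells matter later. They may be needed for clearance or preventing relapse, which a day 7 burden would miss.
4. Opposing effects cancel. T cells protect, cause damage and restrain each other, so losing one subset can be worse than losing both, even with similar early burdens. This can happen in virus-infected mice lacking type I interferon signaling, but many models behave differently, so check yours with single depletions.

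Next, I would run isotype, anti-CD4, anti-CD8 and both together, with sustained depletion and later sampling. Give 200 µg of each antibody on days -3 and -1, then twice weekly, with matched isotype controls. Take about five mice per group on days 7, 14 and 28 for burdens, histology and absolute T cell counts in spleen and infected organs, allowing extra animals for expected losses. Use CD3, TCR beta and noncompeting CD4 and CD8 clones, and follow a separate cohort for daily weight and survival. Detecting a fall to 20% survival takes about 25 per group. Any fixed tissue from the first study is worth staining for CD3 beforehand as a quick check.

If tissue T cells persist, switch to TCR beta/delta knockout mice, which also lack the gamma delta cells that these antibodies largely spare. If a single depletion is worse than the double, replicate it and look for greater injury without higher burden, which suggests immunopathology. If depletion holds but infection or weight loss lingers, T cells help resolve disease. If confidence intervals for all three depletions exclude meaningful effects on survival, recovery and clearance, conclude that CD4 and CD8 cells are largely dispensable at this dose, and test neutrophils or monocytes next.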